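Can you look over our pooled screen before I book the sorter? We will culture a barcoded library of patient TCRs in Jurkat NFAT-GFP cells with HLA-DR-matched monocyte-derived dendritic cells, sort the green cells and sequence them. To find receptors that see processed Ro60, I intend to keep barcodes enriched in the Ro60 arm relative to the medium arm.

Add loaded and unloaded arms using that donor's monocytes or PBMCs, with Ro60 given as immune complexes. Tested individually, a Ro60 reporter can fire strongly on unloaded dendritic cells. In a pool, expect such a clone to appear in both sorts and miss your enrichment filter.

Recover those barcodes and retest them singly with Ro60 peptides on low-background cells. Anti-HLA-DR can show that their baseline needs HLA-DR, though not which peptide drives it. Keep the peptide-confirmed receptors, and accept processing where loading produces a blockable rise over controls on otherwise quiet presenters.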